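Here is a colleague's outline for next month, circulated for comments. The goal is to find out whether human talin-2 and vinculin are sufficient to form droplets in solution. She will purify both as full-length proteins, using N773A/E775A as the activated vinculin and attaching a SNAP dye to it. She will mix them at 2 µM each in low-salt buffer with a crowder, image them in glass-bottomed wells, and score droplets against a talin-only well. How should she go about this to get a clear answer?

The most important change is the vinculin construct. Its head holds its tail through two contacts, and under these conditions droplets form when both are disrupted, but not when only one is. N773A/E775A targets one and will probably fall short, so she could wrongly conclude that the pair cannot condense. Wild type and the talin-binding D1 fragment do not make droplets either. I recommend these steps.

1. Purify full-length vinculin carrying N773A, E775A, K944Q, R945Q and K1061Q. Keep N773A/E775A for comparison.

2. Prepare two negative controls, wild-type vinculin and the five-mutation protein plus A50I. A50I blocks talin binding, which the droplets require.

3. Use full-length talin-2 with L435G to limit cleavage. Do not substitute talin-1, which gives far less condensate. Move the label to talin, since SNAP-labelled vinculin can alter condensation on membranes.

4. Make up a buffer known to work: 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with 15 mM glucose, 20 µg/mL catalase and 100 µg/mL glucose oxidase.

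5. Set up each vinculin at two or three protein concentrations. Match the final salt, counting what comes from the stocks, because salt can itself open talin and promote condensation.

6. Premix the proteins, dilute them into buffer and image after one hour at room temperature. Expect micrometre-sized droplets with the five-mutation protein.

7. Read the controls first. Droplets there suggest nonspecific condensation or already-open talin, so she should revisit the salt and protein concentrations. If the controls are clear and N773A/E775A also makes droplets, one disrupted contact suffices under her conditions.

With those changes she should go ahead, and base her answer on the five-mutation protein and its controls.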